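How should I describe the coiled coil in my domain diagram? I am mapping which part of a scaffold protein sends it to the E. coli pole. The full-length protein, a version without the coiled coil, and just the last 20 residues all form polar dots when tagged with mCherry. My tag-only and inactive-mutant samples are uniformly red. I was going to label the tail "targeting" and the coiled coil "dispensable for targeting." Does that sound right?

An image of a fusion shows what the fragment and tag accomplish together. Since mCherry apparently self-associates weakly in bacteria, it could be covering for your coiled coil in both deletions. Your uniformly red controls would look the same regardless.

Before writing "dispensable," move the tail onto superfolder GFP made monomeric by V206K. Compare that with two dimerizing versions, V206A and N149Y, leaving the linker and tagged end unchanged. Image the bare tags too, and make sure the full-length scaffold localizes with V206K. Match the levels of intact protein, then score the share of fluorescent cells with dots, about 100 cells from each of three cultures.

Dots with V206K support your label. Dots with only the dimerizing fusions, given diffuse bare tags, mean the tail is sufficient when dimerized, so the coiled coil may normally supply pairing. Check that requirement by adding a leucine zipper to the V206K fusion. Dots exclusively with mCherry indicate tag dependence of unknown origin.

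The evidence for this artifact is slim, but your present images cannot exclude it.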